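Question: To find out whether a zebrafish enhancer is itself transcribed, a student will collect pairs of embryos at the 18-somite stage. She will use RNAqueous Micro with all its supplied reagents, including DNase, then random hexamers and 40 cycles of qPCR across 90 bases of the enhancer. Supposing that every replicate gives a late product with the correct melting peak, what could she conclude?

Model answer: The test identifies a sequence, but the claim concerns where that sequence came from. When an unwanted source is only partly eliminated, it yields reproducible, correct-looking positives, so neither replication nor product identity establishes origin.

Every nucleus contains the enhancer. She could conclude only that its sequence is present, and might otherwise report genomic DNA as a new transcript.

At this input, the RNAqueous DNase leaves DNA behind, and redigestion doesn't remove it all. Limited evidence favours RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly everything, although the difference is unexplained. She should use that kit and assay 2 ng without reverse transcription, with no-template controls, for the enhancer and for a multicopy repeat, which detects residue that single loci miss. If the enhancer amplifies, she should add a heat-labile double-strand-specific DNase and retest, accepting transcription only if the signal depends on reverse transcriptase.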